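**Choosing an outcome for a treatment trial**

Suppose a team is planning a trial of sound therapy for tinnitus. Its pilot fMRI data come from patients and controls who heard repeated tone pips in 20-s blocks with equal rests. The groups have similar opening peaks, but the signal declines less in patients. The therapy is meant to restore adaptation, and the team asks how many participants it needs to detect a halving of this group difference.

A block response is the sum of overlapping responses to single pips, each a positive lobe followed by an undershoot. The opening peak mostly reflects positive lobes, whereas the plateau also carries the accumulated undershoots. Patients with weaker undershoots will decline less even if they adapt normally. A trial sized on the raw gap could therefore target a deficit that does not exist.

The effect size must be settled first. Using a recovered baseline from the 4 s before onset, calculate mean percent change at 4–6 s (transient), 12–20 s (sustained), and 26–30 s (offset). Fit sustained ~ group + transient + offset, and check the group coefficient against offset-matched subgroups.

If a gap remains, let d be half of it. For 80% power at a two-sided 5% level, each arm needs roughly 16s²/d² participants, where s is the residual standard deviation. If none remains, the pilot does not justify this outcome as a measure of adaptation. Because the adjustment has limited validation and can remove real effects, calculate sample sizes across the coefficient's confidence interval.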